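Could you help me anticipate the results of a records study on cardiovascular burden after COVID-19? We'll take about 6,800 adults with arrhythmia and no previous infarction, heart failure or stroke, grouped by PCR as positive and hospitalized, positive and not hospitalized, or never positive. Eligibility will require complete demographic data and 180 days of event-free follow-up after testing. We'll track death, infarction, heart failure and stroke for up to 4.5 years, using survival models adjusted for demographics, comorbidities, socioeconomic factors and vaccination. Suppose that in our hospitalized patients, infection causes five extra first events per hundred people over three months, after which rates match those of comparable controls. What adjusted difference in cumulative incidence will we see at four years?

The step to trace is your requirement for 180 event-free days. All five extra events per hundred occur within about 90 days, so every patient who has one becomes ineligible. Your covariates could balance and your model diagnostics look excellent while the entire effect has been removed before analysis. Adjustment cannot recover events in people who were excluded.

The same rule may preferentially remove frail hospitalized patients, leaving survivors who look slightly protected, while unmeasured illness associated with admission could push the other way. Given your assumption that later rates match those of comparable controls, I would expect these effects to be secondary.

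You should therefore see an adjusted four-year difference of about zero, despite a real early excess of five per hundred. Counted from testing, most of that excess would persist at four years, shrinking to roughly four points if a fifth of the remaining patients subsequently had events.

To capture the burden, drop the event-free requirement, start follow-up at the test date in every group, and censor dropouts when they leave. Estimate cumulative incidence from that date, with separate effects for the first 90 days and afterwards. Keep the 180-day analysis as a secondary question about late risk among event-free survivors.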